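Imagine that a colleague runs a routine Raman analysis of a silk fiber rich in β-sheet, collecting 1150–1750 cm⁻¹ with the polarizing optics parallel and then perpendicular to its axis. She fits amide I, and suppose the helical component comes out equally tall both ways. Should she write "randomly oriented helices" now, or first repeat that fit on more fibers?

Neither option would justify the phrase, because even a reproducible zero in one band cannot prove disorder. Recluse ribbon silk shows no preference in helical amide I although other helix-associated bands are clearly polarized, and her silk might do likewise.

Her spectra already cover those bands. She should compare fitted heights at 1658, 1266 and 1416 cm⁻¹ on several fibers, using P = (I∥ − I⊥)/(I∥ + I⊥). Three values near zero support "no detectable helix alignment." If the latter two stay polarized however their neighbors are fitted, she should write "helix orientation unresolved."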